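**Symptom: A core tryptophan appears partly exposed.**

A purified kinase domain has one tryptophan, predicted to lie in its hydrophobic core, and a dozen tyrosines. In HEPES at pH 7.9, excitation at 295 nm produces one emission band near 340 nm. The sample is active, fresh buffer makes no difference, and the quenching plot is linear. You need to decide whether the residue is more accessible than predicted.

**Possible cause.** Some of the light may come from tyrosinate. Certain protein environments let tyrosine ionize near pH 8, whereupon it absorbs at 295 nm and draws the apparent peak toward 345 nm. Blank subtraction cannot remove it, and neither one band nor linear quenching rules it out.

**Check first.** Prepare the domain with its tryptophan replaced, and scan it without changing concentration, pH or settings. If almost nothing appears, interpret the original spectrum conventionally.

**If a band remains.** Fit a pKa to this variant's absorbance at 295 nm versus pH, using free tyrosine as a reference. A value near 8 is suggestive, so also test for impurities and unfolding. Regard subtraction of the variant as rough, because the mutation can affect the background.

**Remedy.** Express the original domain in a tryptophan auxotroph that has been washed, starved for about 30 minutes and given 7-azatryptophan before induction. Measure near 380 nm with 310 nm excitation. Require normal kinase kinetics and no band from unlabelled protein. Then record anisotropy decay. A correlation time near 1 ns supports, but does not prove, exposure, while one matching whole-domain tumbling indicates a fixed residue.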